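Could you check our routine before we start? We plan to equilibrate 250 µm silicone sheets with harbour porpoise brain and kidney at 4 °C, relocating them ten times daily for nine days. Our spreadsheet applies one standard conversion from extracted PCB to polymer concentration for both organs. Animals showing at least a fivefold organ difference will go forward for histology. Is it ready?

A shared conversion treats every extract as having the same make-up, which is risky when a second contributor inflates some totals more than others. Here absorbed lipid adds PCBs, and uptake doesn't follow tissue fat content. On modest evidence, sheets gain about 0.3% in brain and 0.6% in the leaner kidney. That is why close comparisons require correcting every sheet by its own gain.

To mislead you, though, the distortion must be comparable to the contrast sought. For these organs and conditions, assuming equal uptake shifts the ratio by only about 7%, while you are screening for fivefold differences. It cannot make similar organs look that far apart. Run the routine as written, keep the single conversion, and select animals from the paired ratios.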